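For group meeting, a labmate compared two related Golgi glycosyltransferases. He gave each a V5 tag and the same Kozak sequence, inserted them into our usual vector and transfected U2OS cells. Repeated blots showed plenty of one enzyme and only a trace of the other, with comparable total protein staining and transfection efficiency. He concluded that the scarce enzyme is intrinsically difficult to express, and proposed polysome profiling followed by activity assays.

His blots show a reproducible difference between two constructs. Attributing it to the enzymes assumes that the vector treats both coding sequences alike. Yet a backbone can severely limit one sequence while barely hindering its relative, and the two may reach similar levels in another backbone. Every repeat used the same pairings, so none of his controls tested that assumption.

Polysome profiling should wait until he has subcloned both enzymes into a second vector. He should read the plasmid maps between promoter and start codon and pick one whose 5′ untranslated region differs, carrying over the V5 tags and Kozak sequences exactly. Moving only the scarce enzyme would leave him unable to tell a selective rescue from a general boost.

Next, he should transfect the four constructs side by side from two or more DNA preparations apiece, and dilute the lysates serially to verify that every band can be quantified. After correcting for total protein, he should calculate R = scarce enzyme / abundant enzyme in each vector and compare those values over independent experiments.

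A consistent shift means that relative expression is vector dependent. A value near one removes the grounds for calling either enzyme difficult to express. A gap in both vectors strengthens his interpretation without proving it, and makes mRNA and turnover measurements sensible. Little evidence exists on how common such rescues are, and a rescue would not itself identify the untranslated region as the cause.

His activity assays should use equal measured amounts of enzyme, from whichever vectors provide them. He should subtract control-cell background and check that a catalytically dead version, expressed at normal levels, adds no activity.

For now, his slide should name the vector and say: "One enzyme accumulated less from this vector in U2OS cells. The construct may be responsible, and an intrinsic difference has not been established."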